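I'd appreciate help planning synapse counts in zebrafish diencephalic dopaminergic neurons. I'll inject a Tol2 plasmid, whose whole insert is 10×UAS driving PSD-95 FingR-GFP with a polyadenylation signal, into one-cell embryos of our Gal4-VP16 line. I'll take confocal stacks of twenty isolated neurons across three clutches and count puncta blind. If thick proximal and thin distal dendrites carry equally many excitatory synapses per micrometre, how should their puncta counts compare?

PSD-95 FingR binds endogenous PSD-95, and its GFP fluoresces whether or not it is bound. Puncta stand out only when there is little spare probe. Regulated versions achieve this with a fused zinc finger and KRAB repressor, which let surplus probe shut down its own transcription.

Does your construct have anything to limit that surplus? As described, it does not, and Gal4-VP16 driving 10×UAS on multiple injected copies should readily exceed the available binding sites. Free GFP will then fill many of the neurons. Thick dendrites hold more cytoplasm within the focal volume, so their background will be brighter and hide more puncta.

Even with equal true densities, you will probably count fewer puncta per micrometre proximally than distally, and the brightest cells may be uncountable. Blinding and extra clutches will not remove that bias.

Switch to the regulated FingR, including the zinc finger binding site at the promoter, and add a red cell fill for tracing. Check that shaft fluorescence is low in both regions before comparing densities.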